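What escapes before you start counting? To measure migration, biologists count cells on the underside of a porous membrane. In long assays, some cross and then drop off, so a drug that loosens their grip can seem to block movement.

Marine ecologists collect microbes on filters, but the smallest slip through and are underrepresented in the survey. Both methods keep a subset, selected by a property that varies among the things compared.

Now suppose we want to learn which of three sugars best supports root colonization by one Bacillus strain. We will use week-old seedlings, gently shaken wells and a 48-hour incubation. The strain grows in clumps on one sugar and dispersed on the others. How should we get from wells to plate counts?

We must separate root from medium, and that selects for grip. Our root is the membrane, and sheared biofilm is the cells that fell. Notice that, unlike the filter, rinsing threatens the bulkiest growth. We should suspect that the clumping sugar will be underrated. Nor can we simply add the washings back, since they include cells that never colonized.

Thick Bacillus biofilms can shear off, so never rinse until the clumps vanish. Give every root two slow dips, and image spares before and after. Harvest six roots per sugar. Move six more into fresh medium beside sterile seedlings, and count those partners after 48 hours. If the rankings conflict and the images show heavy shedding, give the partners' counts more weight.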